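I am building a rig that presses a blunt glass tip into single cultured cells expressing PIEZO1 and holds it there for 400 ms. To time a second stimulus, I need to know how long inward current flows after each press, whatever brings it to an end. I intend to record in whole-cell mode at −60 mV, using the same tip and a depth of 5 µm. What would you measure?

Measure the poke-evoked current, just as you propose. Indentation can mislead when its decay is taken as proof that a channel inactivates normally, since some PIEZO1 mutants look normal under a probe and clearly defective under pressure clamp. That finding varies between labs, so anyone making such a claim should check both assays with matched scoring and a known slow mutant.

You are asking how long current lasts during a press. Anything that shortens it, including any easing of force as the cell relaxes, belongs in your answer. Suction on a patch would describe a different stimulus.

Use the approach speed, depth, hold time and temperature of the finished rig. Subtract the baseline, then measure the time from onset until the current falls to a level chosen beforehand, such as a tenth of its peak. Note any cells still above that level when the tip withdraws. Allow recovery between presses, and summarise by cell. Set the delay of your second stimulus from the spread of these durations.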